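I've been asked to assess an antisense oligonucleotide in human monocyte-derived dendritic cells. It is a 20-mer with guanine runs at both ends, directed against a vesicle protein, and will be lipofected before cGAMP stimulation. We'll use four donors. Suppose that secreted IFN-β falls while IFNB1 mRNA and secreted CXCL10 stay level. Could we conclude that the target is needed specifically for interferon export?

The word "specifically" would rest on just one unaffected protein. I'd be assuming that it represents all the others, although a message that resists a general block on translation would give the same reassuring reading.

Here CXCL10 is my sole witness, and the guanine runs make it a doubtful one. In monocytes, transfected DNA with such ends can halt most translation, interferon included, while CXCL10 continues. I don't know that these dendritic cells do likewise. If they do, I'd credit our target with an effect of the oligonucleotide's composition.

So I couldn't draw that conclusion. Steady CXCL10 doesn't show that synthesis is intact, and protein lost without mRNA calls for a direct test. I'll include an equal mass of a control with thymines at those ends, plus untreated cells, and measure viability. About eight hours after transfection I'll run cycloheximide-treated lysates on 10–50% sucrose gradients, checking overall polysomes and locating IFNB1 and CXCL10 by spike-normalised RT-qPCR. Only if translation is preserved will I look for retained interferon in lysates, with brefeldin A as the positive control.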